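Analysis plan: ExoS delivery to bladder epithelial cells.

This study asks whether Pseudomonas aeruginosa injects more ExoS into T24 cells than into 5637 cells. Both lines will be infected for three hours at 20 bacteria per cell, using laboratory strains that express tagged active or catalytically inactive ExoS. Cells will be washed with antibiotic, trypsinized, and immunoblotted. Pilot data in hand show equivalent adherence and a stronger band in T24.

The signal on these blots will come from ExoS injected across the plasma membrane and from ExoS carried or secreted by internalized bacteria, since both are shielded from trypsin. Lines with equivalent adherence can differ severalfold in internalization, even of this largely extracellular organism. Our primary analysis will therefore compare the band with separate internal and external counts. We will not normalize to cell-associated CFU, which merge the two, or treat division by external counts as a correction.

**Sampling.** Each blot will have companion chamber slides with identical medium, dose, and duration. Additional slides will be taken earlier, before rounding.

**Staining.** External bacteria will be labeled with a surface antibody before permeabilization. After fixation and permeabilization, all bacteria will receive a second fluorophore, and the tag and actin will be stained. Bacteria bearing only the second fluorophore will be classed as internal.

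**Scoring.** We will record both classes in approximately 150 cells per condition across independent experiments. Tag accumulating around internal bacteria will be noted as possible intracellular secretion.

**Primary comparison.** We will calculate T24/5637 ratios for ExoS signal, internal bacteria per cell, and external bacteria per cell. Agreement between the first two will point to uptake.

**Comparison across conditions.** ExoS activity affects internalization, so every strain and treatment will have its own blot and counts. We will plot signal against uptake and examine whether the bands match wherever uptake matches.

**Target modification.** For active ExoS, we will measure the RalA mobility shift. Less modification in the line with more ExoS will warn that intensity may not reflect effector reaching its targets.

**Reporting.** If signal follows uptake, we will report greater cell-associated ExoS accompanying greater internalization. If uptake is negligible or comparable, we will interpret the difference as consistent with greater injection. Prior evidence is narrow and correlative, so no correction factor will be applied. The design cannot quantify ExoS remaining within bacteria or rule out a coexisting difference in surface injection.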